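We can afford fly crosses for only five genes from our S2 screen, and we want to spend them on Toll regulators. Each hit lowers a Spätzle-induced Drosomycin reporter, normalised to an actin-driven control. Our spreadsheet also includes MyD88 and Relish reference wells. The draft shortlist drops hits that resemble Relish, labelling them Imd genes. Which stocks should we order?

The shortlist depends on what a low reading means, so start with the source of the light. Spätzle activates Toll, which signals through MyD88. In S2 cells, the resulting Drosomycin induction needs both Dorsal and Relish, yet largely survives silencing of PGRP-LC, Imd, Tab2 or Kenny.

It follows that losing a true Toll component and losing Relish can give the same reading. Your filter could therefore discard your best candidates. Restore those hits, and establish the pathway upstream, where the knockdowns give different answers.

With R as reporter divided by normaliser, calculate percent activity as 100 × R(knockdown) / R(induced GFP dsRNA control). MyD88 knockdown should approach the uninduced level, while Imd knockdown should stay near 100. Verify that the same Imd dsRNA suppresses Attacin A induction by heat-killed E. coli. Because labs disagree about the Relish requirement, check your own Relish wells too.

If the controls behave, order stocks for five strong, reproducible hits, however closely they resemble Relish. In the flies, measure several target genes with and without infection.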